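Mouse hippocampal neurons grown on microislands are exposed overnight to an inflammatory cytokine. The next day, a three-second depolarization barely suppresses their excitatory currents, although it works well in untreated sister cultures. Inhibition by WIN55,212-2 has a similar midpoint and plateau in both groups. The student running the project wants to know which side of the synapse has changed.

Begin with occupancy, p = A/(A + K), for agonist concentration A and dissociation constant K. Let the stimulus be τp, where τ combines efficacy and functional receptor abundance. A saturating output gives E/Emax = τp/(1 + τp), whose plateau is τ/(1 + τ).

For large τ, as with WIN, substantial losses hardly lower that plateau. For small τ, as with THC, it falls almost proportionally. Thus a partial agonist reveals what WIN hides.

The model also gives EC50 = K/(1 + τ), so simple receptor loss should shift WIN rightward. In practice even its EC50 can hold, leaving ligand-specific coupling changes possible. We must therefore test the natural ligand too, and draw conclusions only about function.

Apply 2-AG (0.1–10 µM, adjusted to reach plateaus) and THC (0.01–1 µM), stimulating at 0.1 Hz. Compute 100 × (1 − drug amplitude/baseline amplitude) and compare logistic fits. Deficits with both implicate presynaptic CB1 signaling, while normal responses implicate endocannabinoid supply.

Reserve is inferred here, and laboratories' findings vary, so test these predictions with all three agonists in the same culture batches.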